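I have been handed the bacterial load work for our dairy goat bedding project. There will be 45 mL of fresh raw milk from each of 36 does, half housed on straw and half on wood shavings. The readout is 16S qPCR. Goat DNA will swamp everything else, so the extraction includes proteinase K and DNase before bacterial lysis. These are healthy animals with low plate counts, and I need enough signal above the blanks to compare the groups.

The usual start would be to spin the milk and clean up the pellet afterward. But that packs casein into a clot around the cells, and a quick EDTA treatment at that stage does not make up for it, even if my arithmetic says there is enough chelator. Leftover casein probably hampers the proteinase K during host depletion. With cow's milk, I would expect that order to cost nearly two cycles, or three- to fourfold in signal.

So the EDTA goes in first. I will mix each 45 mL sample with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM, and only then spin at 13,000 × g for 20 minutes at 4 °C. I should see no clot before starting depletion.

The evidence is thin and comes from cows, so I will first run both orders on replicate aliquots of one goat milk, with blanks and with template dilutions to reveal inhibition. Then every doe gets the same order, because a switch could pass for a bedding effect.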